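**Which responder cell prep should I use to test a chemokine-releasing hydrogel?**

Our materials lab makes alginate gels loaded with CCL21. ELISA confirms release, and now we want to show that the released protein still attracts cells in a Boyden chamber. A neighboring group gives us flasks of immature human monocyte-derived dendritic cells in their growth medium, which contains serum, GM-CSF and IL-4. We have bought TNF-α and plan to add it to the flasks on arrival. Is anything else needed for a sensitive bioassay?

**Accepted answer**

Yes, wash the cells first. IL-4 in that medium restrains CCR7 induction by TNF-α, so active CCL21 could look weak. Traces around 1 ng/mL matter, which makes topping up with fresh medium inadequate.

Centrifuge all the cells, floating ones too, and rinse them two or three times with full tubes of unsupplemented RPMI. Mature them for 48 hours in RPMI containing just 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. The benefit varies by donor, so check each batch against fresh CCL21, subtracting its migration toward medium alone.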